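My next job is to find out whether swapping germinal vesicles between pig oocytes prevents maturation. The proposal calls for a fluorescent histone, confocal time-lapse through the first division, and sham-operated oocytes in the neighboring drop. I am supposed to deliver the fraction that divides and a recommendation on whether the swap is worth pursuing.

Most people would film both drops and put any difference down to the swap. That assumes reconstructed and sham oocytes tolerate filming equally well, which I can't take for granted.

In mouse, most germinal-vesicle oocytes fused with a metaphase II spindle-chromosome complex miss anaphase during confocal recording, and leaving out the imaging removes the block. The same effect is unproven for pig oocytes and nuclear swaps, but an unfilmed comparison is where I should begin.

From every batch, I'll hold back some swapped and some sham oocytes in the incubator, with the same reporter injection. When the recording ends, I'll count polar bodies in all four sets and check segregation on spreads. Poor progress among the filmed shams would make those counts especially important.

If the stall turns up only on the microscope, I'll call it a failure under live imaging. My recommendation on the swap will rest on how the unfilmed reconstructions compare with the unfilmed shams.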